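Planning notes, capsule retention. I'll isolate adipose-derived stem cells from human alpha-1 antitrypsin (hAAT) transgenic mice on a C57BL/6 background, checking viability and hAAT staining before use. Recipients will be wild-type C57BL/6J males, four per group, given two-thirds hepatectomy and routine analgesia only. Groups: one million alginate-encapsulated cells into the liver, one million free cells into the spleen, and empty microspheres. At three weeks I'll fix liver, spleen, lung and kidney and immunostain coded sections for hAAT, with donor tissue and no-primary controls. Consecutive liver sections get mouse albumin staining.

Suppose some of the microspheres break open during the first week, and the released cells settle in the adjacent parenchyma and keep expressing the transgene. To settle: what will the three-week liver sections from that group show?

Released cells that persist and express hAAT should be detectable by immunostaining. The main threat is rejection, because hAAT is a foreign protein, the recipients are not immunosuppressed, and two weeks is enough for a T-cell response. To erase the signal, however, that response would have to remove nearly all the released cells. Donor and host share the C57BL/6 background, this strain responds relatively weakly to hAAT, and the liver favours tolerance. Some loss is plausible, but complete clearance is the less likely outcome.

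Secreted hAAT can also cross intact alginate and be taken up by nearby macrophages, which empty microspheres would not control for. This could add positive cells and inflate an estimate of escape, but would not hide the donor cells.

The sections should therefore show hAAT-positive cells within intact microspheres and scattered or clustered positive cells in the adjacent parenchyma, especially near broken capsules, probably with some foreign-body reaction. Albumin staining will be widespread in host hepatocytes, so apparent overlap on consecutive sections would not establish donor differentiation. Confirming that an individual outside cell is donor-derived would require transgene in situ hybridization or a lineage label.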